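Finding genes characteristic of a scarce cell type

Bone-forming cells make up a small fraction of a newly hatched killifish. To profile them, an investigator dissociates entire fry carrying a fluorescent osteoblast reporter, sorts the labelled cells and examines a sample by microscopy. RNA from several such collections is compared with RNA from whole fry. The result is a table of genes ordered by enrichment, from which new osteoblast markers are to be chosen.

Assign the leading genes to their tissues of origin before calling any of them a marker. A run of products from one unrelated organ, especially pancreatic enzymes, suggests that its cells were collected too. Genes that follow this run across replicates share the suspicion.

Rank misleads because it rewards abundance. For a transcript confined to one cell type, enrichment is roughly (s·x + b)/(r·x + b), where s and r are that type's fractions of sorted and reference RNA, x is expression within it, and b is background. Enzyme transcripts overwhelm b and approach s/r. A modest osteoblast transcript stays nearer one. Stray cells can therefore outrank both markers and stress genes. Two-channel gating and microscopy offer no guarantee, since autofluorescence or faint reporter activity makes those cells truly fluorescent.

Next, find restricted markers such as sp7 and search to their depth, which may exceed a hundred genes. Test candidates throughout that interval by in situ hybridization in intact fry, expecting many to disappoint. How often digestive cells dominate in killifish is uncertain, so inspect each dataset.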